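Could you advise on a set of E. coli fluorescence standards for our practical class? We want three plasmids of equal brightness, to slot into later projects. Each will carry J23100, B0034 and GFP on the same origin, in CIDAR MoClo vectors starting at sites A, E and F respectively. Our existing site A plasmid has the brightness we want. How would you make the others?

Your parts match, but the joins just ahead of the promoter don't. A compact promoter can respond strongly to its flanking DNA, probably because the transcribing enzyme makes contacts beyond the part's boundary. Your flank includes the four-base fusion scar. Expect the E standard to be roughly twelvefold dimmer than A, which students might mistake for their own error. F needs measuring.

Since you can't keep one junction throughout, screen for a spacer. Don't simply design a bland one, as those give unpredictable expression. Measure all three plasmids, then put 36 random bases between scar and promoter in the dimmest. Run about two 96-well plates of clones through the cytometer and choose those whose geometric mean matches your original. Retest and sequence them, then confirm that the chosen spacer and promoter hold that level behind each junction.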